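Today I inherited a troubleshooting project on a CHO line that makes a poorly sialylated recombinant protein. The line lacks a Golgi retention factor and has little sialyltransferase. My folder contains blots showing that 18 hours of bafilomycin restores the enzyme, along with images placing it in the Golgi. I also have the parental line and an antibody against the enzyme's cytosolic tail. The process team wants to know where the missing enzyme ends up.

A quick report would dismiss lysosomes because the recovered enzyme sits in the Golgi. But bafilomycin also disrupts Golgi acidification and apparently stalls exit, so the treatment could have created that pattern. The restored band cannot settle it, since preventing either arrival or digestion saves protein.

I need lysosomes from cells that never saw this drug. I will feed both lines dextran-coated magnetite for 24 hours and chase for 24 hours. Half the dishes will get E64d, leupeptin and pepstatin A for the final 24 hours. Then I will homogenize without detergent, pass the postnuclear supernatant over a magnetic column, and check the captured material for Golgi and ER carryover.

My blots need long exposures with the bottom left on, because tail stubs may survive where staining shows nothing. I will divide each band by a lysosomal membrane marker.

The inhibitor comparison matters most. Untreated mutant lysosomes could digest so much enzyme that they hold less than parental ones. An excess uncovered by inhibitors would support delivery. If none appears, I will report the destination as unresolved.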